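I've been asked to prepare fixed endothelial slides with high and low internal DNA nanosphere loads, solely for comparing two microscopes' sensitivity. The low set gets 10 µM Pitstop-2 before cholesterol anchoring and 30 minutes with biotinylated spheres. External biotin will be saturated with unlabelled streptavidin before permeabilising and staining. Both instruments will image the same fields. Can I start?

The obvious worry is outside spheres being counted as inside, but they're masked before staining.

I'm also using a blocker on an outcome with several steps, where an unintended action can masquerade as the advertised one. S0859 does that in neurons, suppressing GABA receptors while bicarbonate transporters get the blame. Here, Pitstop-2 pretreatment lowers even anchored binding, for reasons unknown, so the dimming could overstate how far entry was blocked.

But that only misleads someone who attributes the dimming to a pathway. I just need cells containing fewer spheres. Whether those spheres failed to attach or failed to enter, both microscopes see the identical specimen, and their ranking can't change. I'll make the slides as planned, without adding binding controls, and compare signal against background noise in the matched fields.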